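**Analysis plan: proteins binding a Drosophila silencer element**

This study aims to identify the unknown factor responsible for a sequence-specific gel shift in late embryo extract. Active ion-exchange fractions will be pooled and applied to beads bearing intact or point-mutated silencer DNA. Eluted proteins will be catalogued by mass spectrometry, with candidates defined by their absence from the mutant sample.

Requiring absence from the control makes even slight binding to mutant beads enough to disqualify the factor, leaving only abundant background. We will therefore pilot transferring each supernatant to fresh beads of the opposite type, which depletes the factor before the final control.

We do not assume this outperforms one pass. Both rounds will use equal bead volumes, and all four eluates will undergo gel shift and silver staining. Candidates will be ranked by spectral count. We will adopt the transfer if it lowers background or control activity while conserving most wild-type activity, and otherwise retain one pass.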